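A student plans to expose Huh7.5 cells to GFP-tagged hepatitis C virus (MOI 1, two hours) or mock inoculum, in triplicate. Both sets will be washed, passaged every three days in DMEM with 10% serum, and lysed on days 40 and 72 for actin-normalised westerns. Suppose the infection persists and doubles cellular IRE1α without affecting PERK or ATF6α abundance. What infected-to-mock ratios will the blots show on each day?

The obvious expectation is an infected-to-mock ratio of about 2 for IRE1α and about 1 for PERK and ATF6α on both days, because actin-normalised band intensity tracks each protein's abundance when detection is in the linear range.

One might wonder whether six to ten weeks of continuous culture could itself raise endoplasmic reticulum stress markers and be mistaken for an effect of the virus. For that to happen, the infected cells would have to be older or handled differently from their comparators, as they would be if compared with a day-zero lysate. Here the mock cells are washed, fed and passaged on the same schedule and lysed on the same days, so drift from culture age is shared. If passaging raised baseline IRE1α by half by day 72, for example, mock cells would read 1.5 and infected cells 3.0, and the ratio would still be 2.

The expectation therefore holds. On both day 40 and day 72, the blots will show ratios of about 2 for IRE1α, 1 for PERK and 1 for ATF6α, within ordinary replicate scatter.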